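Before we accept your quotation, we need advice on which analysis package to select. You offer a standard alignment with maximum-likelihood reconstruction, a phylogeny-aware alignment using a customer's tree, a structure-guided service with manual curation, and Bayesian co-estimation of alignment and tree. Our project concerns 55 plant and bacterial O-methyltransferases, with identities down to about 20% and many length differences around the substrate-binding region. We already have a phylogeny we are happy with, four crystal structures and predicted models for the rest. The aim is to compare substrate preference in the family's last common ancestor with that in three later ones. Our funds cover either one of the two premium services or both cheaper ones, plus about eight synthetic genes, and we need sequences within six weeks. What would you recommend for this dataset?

We recommend the structure-guided service with manual curation. At 20% identity, your main risk is misalignment around the substrate-binding region, which could alter the very preference you want to measure. Your structures provide the best evidence for resolving it.

We suggest proceeding as follows:

1. Anchor the alignment on the four crystal structures, using only confident regions of the predicted models (pLDDT above about 70).
2. Reconstruct by maximum likelihood on your topology, re-estimating branch lengths and inferring insertions and deletions separately to avoid overlong ancestors.
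3. Order two genes for each of the four ancestors: the most probable sequence, and an alternative carrying the second-best residue wherever its probability exceeds 0.2, plus any plausible alternative loop length. Matching substrate preferences within each pair support your conclusions.

Bayesian co-estimation would be more attractive with an uncertain tree and no structures, but might not converge within six weeks. The two cheaper packages are a reasonable fallback if you can do the structural curation yourselves, since their disagreements show where to look. In that case, request MAFFT L-INS-i for the standard alignment and PRANK for the one using your tree. In divergent, indel-rich families with closely spaced early splits, guiding PAGAN with even the correct tree can worsen the oldest ancestor while improving later ones.

Please send your tree, structures and any known substrate contacts, and have the quotation specify reconstruction and delivery by week four, leaving time for review. Do also confirm how the tree is rooted, because the identity of the last common ancestor depends on it.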